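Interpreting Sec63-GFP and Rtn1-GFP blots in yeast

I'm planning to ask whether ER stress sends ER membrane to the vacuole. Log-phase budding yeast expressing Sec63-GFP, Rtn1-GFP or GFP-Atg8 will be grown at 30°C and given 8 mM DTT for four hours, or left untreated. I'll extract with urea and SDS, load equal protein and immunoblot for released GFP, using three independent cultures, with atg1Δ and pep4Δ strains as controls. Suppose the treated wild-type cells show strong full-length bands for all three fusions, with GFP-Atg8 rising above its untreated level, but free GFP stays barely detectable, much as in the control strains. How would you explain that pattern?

Let's draw the two steps needed to make free GFP. The fusion has to reach the vacuole, and then vacuolar proteases have to digest it, leaving the resistant GFP core. A missing band can mean that either step failed.

Could we simply have no ER delivery, or too little to see? That is possible for Sec63 and Rtn1, since only a small fraction of each might be taken up. But ER stress is expected to induce general autophagy, and GFP-Atg8 also fails to yield GFP. Its rising full-length band fits induction if it uses its own promoter, although that does not prove delivery. Strong full-length bands also make poor extraction or a failed antibody unlikely. We should look for something shared by all three reporters.

Now we ask what else DTT does. It crosses membranes and prevents disulfide formation, which is why it stresses the ER. Vacuolar proteases, including Pep4 and carboxypeptidase Y, contain disulfides and must fold in the ER before travelling onward. DTT can therefore choke off their supply and may impair enzyme already in the vacuole. We would need a large loss of activity to erase the band, but 8 mM for four hours makes that quite plausible. Our controls cannot reveal it, because atg1Δ and pep4Δ are expected to lack GFP-Atg8 cleavage anyway.

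So our likeliest explanation is that DTT has disabled vacuolar degradation, making the wild type resemble pep4Δ. ER may well be arriving and remaining undigested, and these blots cannot tell us whether it is. We should repeat with tunicamycin, roughly 1–2 µg/ml, and test rapamycin-induced GFP-Atg8 cleavage with and without DTT. If DTT suppresses that cleavage while microscopy shows GFP inside the vacuole, we have located the block. Electron microscopy for vacuolar ER whorls would then test ER delivery without relying on proteolysis.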